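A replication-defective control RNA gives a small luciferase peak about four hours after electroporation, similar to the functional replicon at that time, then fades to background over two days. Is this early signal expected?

Yes, that is just what a replication-defective control should do. The electroporated RNA is translated directly, so it makes luciferase without replicating, and the signal fades as the RNA and enzyme decay. Matching the functional replicon at four hours is good news, because it shows that both RNAs were delivered and translated similarly.

Use that early reading to your advantage by dividing each later value by the four-hour value from the same electroporation. Replication is then the amount by which the functional replicon exceeds the defective control at the same time point, usually clear by 24 to 72 hours. Keep the control in every run, since a weak replicon may show up only as a slower decline.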